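# Test replating and base medium before ranking transcription factors

When you screen inducible transcription factors for converting human pluripotent cells into endothelium, seeding once in one medium can badly underestimate a factor. In H9 cells in LaSR basal medium, replating on day 2 raises SOX17-driven VE-cadherin positivity from under 5% to nearly half, with the same three-day induction and no added growth factor. For ETV2, switching from LaSR basal to plain DMEM/F12 roughly triples the CD31/VE-cadherin double-positive fraction, to over 90%, without replating. Adding insulin lowers ETV2 conversion.

Why replating helps isn't established. Lower density may matter, but if dissociation, fresh laminin or Y-27632 is responsible, replating need not be sparse. It might also select converting cells, raising purity without raising yield.

Undisturbed cultures can be enough. ETV2 converts efficiently near confluence in DMEM/F12. SOX17 apparently needs no replating alongside CHIR99021 and VEGF, or for high VE-cadherin in H1 cells, where CD34 nevertheless stays low. It isn't established whether replating helps other factors, whether SOX17 benefits from plain DMEM/F12, or whether FGF2 rescues unpassaged cultures.

To check your system, induce one batch in LaSR basal, mTeSR and DMEM/F12, with and without replating, alongside uninduced controls. Keep added growth factors and prior maintenance medium constant. On day 5, count cells and score VE-cadherin, CD34 and CD31 separately. Adopt whatever helps, treating percentage-only increases as purity gains. If nothing helps, verify expression.

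If you can't run this comparison, default to the settings below.

- **For SOX17,** use cells maintained in E8 rather than TeSR. Start at 10% confluence in LaSR basal (Advanced DMEM/F12, 2.5 mM GlutaMAX and 60 µg/mL ascorbic acid). Induce for four or five days with at least 500 ng/mL doxycycline; 1 µg/mL until day 3, then 5 µg/mL, works. Replate on day 2. One workable method is Accutase for five minutes at 37°C, then 18,000 cells/cm² on iMatrix-511 with 5 µM Y-27632. Add 25 ng/mL FGF2 from day 2 to obtain CD31, since VEGF and EGF do not substitute. Change medium daily and score on day 5.
- **For ETV2,** induce in plain DMEM/F12 without insulin. Seeding about 100,000–300,000 cells/cm² and scoring on day 3 works without replating.
- **For other factors,** try day 2 replating and a different base medium first. If scores stay low, try other densities, longer induction and FGF2.

Rank factors only after testing both base medium and replating, and set one aside when it stays low through these changes despite verified expression.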